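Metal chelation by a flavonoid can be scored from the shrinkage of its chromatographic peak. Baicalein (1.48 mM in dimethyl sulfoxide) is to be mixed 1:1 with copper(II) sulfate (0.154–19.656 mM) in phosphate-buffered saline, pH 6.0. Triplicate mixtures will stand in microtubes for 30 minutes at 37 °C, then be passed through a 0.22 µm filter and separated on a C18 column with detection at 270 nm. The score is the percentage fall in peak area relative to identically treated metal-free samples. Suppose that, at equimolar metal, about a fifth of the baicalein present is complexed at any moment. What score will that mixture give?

I picture myself as a baicalein molecule at 0.74 mM, beside equimolar copper. I bind, let go and bind again, so that fifth is a constantly changing population. If I reach the column intact, dilution, separation and the usual acidic eluent strip my copper away, and I count as free. Reversible binding alone would therefore score near zero, unless my complex precipitated and stayed on the filter.

But will I survive the wait? I carry three adjacent hydroxyls, and bound copper(II) can take their electrons, turning me into a quinone and further products. Oxygen regenerates the copper, while surviving baicalein refills the complexed pool. The metal-free control cannot correct for this.

At one-fifth occupancy, a bound-state half-life of roughly 20 minutes already destroys 20% during incubation, and three minutes destroys about 75%. The mild acidity and phosphate slow things, but with this much copper at 37 °C, I expect the faster end.

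So I expect a score well above 20%, plausibly half or more, mainly reflecting cumulative oxidation. The exact value needs measuring and will not give the fraction chelated. I would run a time course, quenching with acid and EDTA before filtration: growing loss that EDTA cannot reverse indicates destruction.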